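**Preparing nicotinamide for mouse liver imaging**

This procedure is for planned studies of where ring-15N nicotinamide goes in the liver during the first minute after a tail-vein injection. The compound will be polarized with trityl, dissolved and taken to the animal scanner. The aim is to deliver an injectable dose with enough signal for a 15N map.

1. **Start with basic dissolution.** Use 4 mL of pH 13 medium (40 mM Tris, 0.2 g/L EDTA, roughly 0.15 M NaOH) for about 50 mg of sample. Transfer at pH 12–13 preserves the ring signal in a setup where neutral transfer destroys it, even with D2O or a transfer magnet.

2. **Rehearse neutralization without polarization.** Begin with about 10 μL of concentrated HCl per 500 μL and adjust. The basic solution must never be injected, and excess acid is also unsafe.

3. **Neutralize at the scanner.** Shake vigorously for about 4 seconds and proceed immediately, because the polarization is decaying. Budget for losing about 80%, and possibly up to 97%.

4. **Compare routes in a phantom first.** Outcomes are not consistent between labs. Test this procedure against neutral transfer with the same batch, EDTA, volume, path and delay, and verify the final pH.

5. **Choose before booking animals.** The dose must meet your approved injection limits. Use neutral transfer if its signal is adequate and no weaker. Use base if it is clearly better after neutralization and sufficient for mapping.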